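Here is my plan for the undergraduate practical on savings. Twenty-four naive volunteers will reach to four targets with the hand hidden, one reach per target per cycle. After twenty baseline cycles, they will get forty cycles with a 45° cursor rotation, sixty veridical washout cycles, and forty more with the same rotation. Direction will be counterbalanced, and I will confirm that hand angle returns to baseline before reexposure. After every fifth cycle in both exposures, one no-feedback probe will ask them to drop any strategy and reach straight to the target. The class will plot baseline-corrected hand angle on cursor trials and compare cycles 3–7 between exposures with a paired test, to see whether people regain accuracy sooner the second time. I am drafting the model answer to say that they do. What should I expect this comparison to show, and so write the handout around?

Hand angle on a cursor trial reflects both where a person deliberately aims and an automatic recalibration they are unaware of. Your class will be comparing the combined result. A 45° rotation is large enough that most people notice it and eventually aim off to compensate. The first time, they have to discover that solution, whereas the second time they can recall it. Cycles 3–7 cover cursor reaches 9 to 28, early enough for that head start to show.

What happens to the first learning during washout? Sixty cycles give 240 reaches with true feedback, ample for the aftereffect to fade, and you are confirming the return to baseline. Leftover compensation is therefore unlikely to pass for faster relearning. Yet people who stop using an aiming strategy still remember it, and the same large error should bring it back within a few reaches.

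The probes deserve a thought, because telling people to drop a strategy hints that one exists and briefly interrupts its use. However, the first comes after cycle 5, when three of your five cycles are already over, and the schedule is identical in both exposures. A single reach without feedback should cost little learning. The probes themselves mainly measure the automatic component, which may be no larger, or even smaller, the second time. They are excluded from your comparison, though, and quicker aiming should comfortably outweigh such a drop.

A few volunteers may solve the first rotation within eight reaches and have little room to improve, but that is unlikely for most naive people. Pairing twenty-four participants gives reasonable power, while counterbalancing and baseline correction deal with directional biases.

Expect greater compensatory hand angle, and so smaller cursor error, in cycles 3–7 of the second exposure. I am confident of the direction, and a significant test is likely, though not guaranteed in one class. Keep the design and write the handout around savings, with your model answer that people regain accuracy sooner the second time.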